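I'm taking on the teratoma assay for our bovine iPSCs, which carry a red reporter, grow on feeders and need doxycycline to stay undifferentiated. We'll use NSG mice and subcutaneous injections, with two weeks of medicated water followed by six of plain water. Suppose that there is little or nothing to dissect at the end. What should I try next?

Rejection of cattle cells is the obvious worry, but NSG mice lack functional T, B and NK cells, so I'll put that aside.

More telling is that a permanent requirement in the dish becomes a temporary supplement in the animal. Anything held in a growing state by an external input may regress once the input ends. Looking only much later, I couldn't tell growth followed by loss from no growth at all.

Doxycycline is that input here. Grafts of pig iPSCs with the same requirement can shrink to half their width within a week of losing it, probably because engraftment doesn't end their need for the transgenes. For cattle this is only a suspicion, but an empty flank could make me discard a line that can differentiate perfectly well. Measuring a sizeable graft through withdrawal should settle whether ours regress too.

Next time, then, I'd keep at least six mice on 2 mg/mL doxycycline from injection, and let tumor size trigger the switch, at close to 10 mm and within our humane limits. Pig grafts can need seven weeks, which is only a rough guide for mine. Once on plain water, the mice would get daily caliper readings. I'd harvest after a week, or earlier if a diameter halved or reached 5 mm. That interval can be enough for markers of all three germ layers in pig tissue, so I'd look for βIII-tubulin, smooth muscle actin and SOX17 in the red cells.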